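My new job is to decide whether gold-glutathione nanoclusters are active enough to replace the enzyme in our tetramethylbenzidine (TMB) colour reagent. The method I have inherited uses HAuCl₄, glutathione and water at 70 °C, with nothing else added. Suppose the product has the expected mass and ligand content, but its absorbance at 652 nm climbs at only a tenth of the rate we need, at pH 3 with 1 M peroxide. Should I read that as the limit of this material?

I could only call it the limit of that recipe. With nothing added, the clusters form at around pH 2, and clusters formed at pH 10 are some 30 times faster with TMB. A tenfold shortfall is therefore within reach.

The normal mass and ligand figures would tempt me to sign the batch off as the best possible. But those figures are similar for the fast and slow products, so they can't support that verdict. Nor could I report that the gold was in the wrong oxidation state, since that is only one guess at why growth pH matters.

A fair test needs a new batch. I would mix 100 µL of 20 mM HAuCl₄ with 736 µL of water, 150 µL of 20 mM glutathione and 14 µL of 1 M NaOH, then give it 24 hours at 70 °C and 500 rpm. The cleanup and the acidic readout can stay the same. I will base my recommendation on the rate of that pH 10 batch.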